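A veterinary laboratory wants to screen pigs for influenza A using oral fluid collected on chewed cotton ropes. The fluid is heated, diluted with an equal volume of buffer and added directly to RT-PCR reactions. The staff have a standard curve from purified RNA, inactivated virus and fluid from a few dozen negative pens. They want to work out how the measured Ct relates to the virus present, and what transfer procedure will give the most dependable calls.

A Ct reflects both how much template enters a well and how well the reaction works. Crude oral fluid supplies template together with particulates that may inhibit it. We can therefore write observed Ct = expected Ct + d, where d is the delay. With perfect doubling, the apparent loss is 2^d, and a positive is missed once d exceeds the gap between its expected Ct and the cutoff.

Mixing before transfer seems to give a fairer sample, but it adds particulates and can enlarge d. Dissolved RNA stays in the liquid while debris sinks. It follows that you should finish mixing when adding buffer, stand the tubes for at least five minutes, and draw only supernatant.

Some interference can remain, even when a host gene amplifies normally. Suspicious negatives therefore need RNA extraction or a swab.

Support comes from human saliva, with inconsistent results across laboratories, so measure d for pigs yourself. Spike each negative fluid separately before heating, test replicates mixed and settled, and adopt settling if delays shrink and detection improves.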